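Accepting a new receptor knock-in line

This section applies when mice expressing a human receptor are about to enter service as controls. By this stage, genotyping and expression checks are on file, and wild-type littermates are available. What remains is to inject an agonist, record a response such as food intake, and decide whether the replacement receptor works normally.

1. Titrate the host's own agonist in wild-type littermates, because borrowed doses are only rough guides.
2. Give both genotypes roughly the smallest reliably effective dose. Customary nanomole amounts can drive even an insensitive receptor to a full response.
3. Also give vehicle and five times more of that agonist, since recovery shows that a weak receptor can still respond. For MC4R, begin around 40 and 200 pmol of intracerebroventricular α-MSH.
4. Test the genotype-by-dose interaction, because separate significance tests cannot establish a difference. A shortfall at only the lower dose indicates reduced sensitivity.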